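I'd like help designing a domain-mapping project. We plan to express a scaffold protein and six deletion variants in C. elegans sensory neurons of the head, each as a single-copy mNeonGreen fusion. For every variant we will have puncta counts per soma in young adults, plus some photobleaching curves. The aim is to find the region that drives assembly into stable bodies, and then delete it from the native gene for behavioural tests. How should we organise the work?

Settle the tag before making seven strains. mNeonGreen forms foci on its own in some worm neuronal cell bodies, and single-copy expression only weakens them. A variant that has lost its assembly region could thus still look punctate, and you could end up deleting the wrong part of the gene.

1. Make the full-length fusion with monomeric EYFP, and confirm A206K by sequencing. This is the change that matters most, because that tag alone stays diffuse in young adult head neurons even when overexpressed. The contrast is known for tags without partners under a pan-neuronal promoter, so check the tag alone with your promoter too.

2. If you also make the full-length mNeonGreen fusion, keep its expression similar. Compare it with unfused mNeonGreen, matching promoter, level, neurons and age. Examine many cells, as only some develop foci. Similar foci cast doubt on your puncta without proving them false. A clean control doesn't excuse you from step 1.

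3. Compare the two fusions. Puncta present with monomeric EYFP don't depend on mNeonGreen. If they appear only with mNeonGreen, stain the untagged scaffold with an antibody. That separates an artefact from a real acidic compartment in which EYFP would be quenched.

4. Treat photobleaching as a partial check. Foci of overexpressed mNeonGreen regain only about 30% of their signal within 45 seconds. Ready recovery would make your puncta unlike them. Poor recovery settles nothing, since tag foci, vesicles and genuine stable bodies all recover poorly.

5. Once the full-length puncta hold up with monomeric EYFP, build all six deletions with it and compare counts at similar expression.

Choose the region for genome editing from that series. If neither the new tag nor staining shows puncta, put the deletion project on hold.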